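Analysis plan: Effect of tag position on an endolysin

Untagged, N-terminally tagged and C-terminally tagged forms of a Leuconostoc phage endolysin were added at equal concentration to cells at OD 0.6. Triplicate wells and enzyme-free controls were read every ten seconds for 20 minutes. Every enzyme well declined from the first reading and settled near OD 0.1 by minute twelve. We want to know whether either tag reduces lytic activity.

We will compare early slopes from the existing run. Short recordings mislead when a slow variant is still in its lag, or still falling, as the run ends, and such cases call for hours of observation. Here all three forms began lysing immediately and finished within the recording, so a longer run is unnecessary.

For each well, we will fit a straight line to the steepest early portion and subtract the control slope over the same interval. Each tagged form's mean rate will be reported as a percentage of the untagged rate, with the variation among replicates.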